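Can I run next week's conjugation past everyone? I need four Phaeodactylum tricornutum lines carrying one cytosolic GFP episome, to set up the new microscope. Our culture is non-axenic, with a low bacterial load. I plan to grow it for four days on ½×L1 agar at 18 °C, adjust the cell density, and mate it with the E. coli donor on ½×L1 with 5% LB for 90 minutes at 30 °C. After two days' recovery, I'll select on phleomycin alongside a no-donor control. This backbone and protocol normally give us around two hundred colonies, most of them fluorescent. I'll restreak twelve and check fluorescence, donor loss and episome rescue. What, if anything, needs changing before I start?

You need four lines, and this backbone and protocol usually give about two hundred colonies, most of them fluorescent. Even a tenfold drop would leave twelve to pick, so a problem would have to be substantial to justify changing the method.

The resident bacteria are the first thing to consider. They could benefit from the LB and compete with the donor, but their load is low, the supplement is dilute and mating lasts only ninety minutes. I would not spend weeks making the culture axenic for that. Likewise, 30 °C is warm for this diatom, but the brief exposure and subsequent recovery are already part of your successful routine.

Could colonies appear without receiving the episome? Your no-donor plate should expose weak selection, and fluorescence and rescue provide further evidence of transfer. Expression may vary among genuine lines, but you are setting up a microscope, so some range in brightness is harmless.

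Next, think about what the mated cells carry that the control cells do not. Besides the episome, they may bring surviving E. coli, which could supply plasmid in a rescue and make it look as though it came from the diatom. Your restreaking and donor-loss check already address this. Resident bacteria might grow during that check, but marine companions are unlikely to thrive under the donor's usual selective conditions at 37 °C. Chlorophyll fluorescence is also unlikely to fool you, since it is mainly red and confined to the plastid, whereas your signal should be green and cytosolic.

Finally, twelve is a reasonable number to pick. If even two thirds fluoresce, you would expect eight candidates, leaving room to lose several at the later checks.

Run it next week as written, keeping the no-donor control and confirming donor loss before you do the rescue. Nothing you describe calls for a change, and I think it very likely that you will get your four lines.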